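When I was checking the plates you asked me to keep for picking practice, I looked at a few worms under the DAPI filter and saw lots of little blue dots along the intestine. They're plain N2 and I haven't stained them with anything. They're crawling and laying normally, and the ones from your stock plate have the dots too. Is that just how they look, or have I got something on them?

That's just how they look. The dots are gut granules, lysosome-related organelles in the intestinal cells that naturally glow blue under UV because they contain compounds derived from tryptophan. Healthy N2 have lots of them, so your plates are fine and you can carry on practicing.

A few things are useful to know when you're back at the microscope:

1. The granules also show up through the GFP filter, usually a dull yellowish green. When you start using reporter strains, look at N2 of the same age with the same settings so you can recognize the background.
2. A dying worm can give off a much brighter wave of blue that spreads along the intestine and through the body. This is called death fluorescence, and you may see it in one that was injured during picking.
3. UV harms worms, so keep those looks brief and use ordinary transmitted light for any you want to keep.

Actual contamination is usually visible on the plate itself as fuzzy mold or colonies that differ from the lawn. To keep your practice stock going, move three to five L4s to a fresh seeded plate every three or four days.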